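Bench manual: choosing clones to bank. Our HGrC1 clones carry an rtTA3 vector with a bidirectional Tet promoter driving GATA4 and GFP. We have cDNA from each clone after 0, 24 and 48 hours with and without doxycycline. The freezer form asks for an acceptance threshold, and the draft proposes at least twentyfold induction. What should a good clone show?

1. Consult the host's derivation before setting a threshold. HGrC1 was immortalized with a Tet-Off system and still makes tTA, which activates Tet promoters in drug-free medium. Since rtTA3 merely takes over in doxycycline, a sound clone should start high and will probably gain little. A twentyfold rule could reject them all.
2. Subtract reference Ct from transgene Ct to obtain ΔCt, and compute 2^(untreated ΔCt − treated ΔCt). The small gain is a mechanistic prediction, so it needs measuring.
3. Judge ratios near one alongside baseline ΔCt and GFP. Plentiful transcript suggests a promoter already running, while scarce transcript suggests failed delivery or activation.
4. Confirm the cause in parental cells with an rtTA-free Tet reporter, because resident tTA gives a strong signal that doxycycline suppresses. Track their growth too, as the drug may silence immortalizing genes.
5. Bank several expressing clones as constitutive lines, with GFP-only controls selected identically. Tetracycline-free serum cannot restore an off state, because it leaves tTA fully active. Timed experiments need another switch or a tTA-free host.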